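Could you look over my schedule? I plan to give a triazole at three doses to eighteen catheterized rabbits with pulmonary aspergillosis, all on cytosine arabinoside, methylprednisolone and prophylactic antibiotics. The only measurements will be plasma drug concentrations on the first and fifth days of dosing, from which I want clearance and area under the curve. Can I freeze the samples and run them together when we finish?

Yes, collect accurately timed samples, freeze them under conditions in which the drug is stable, and run them together with calibrators and quality controls.

Waiting would be risky if serum galactomannan were your endpoint. Anecdotally, some rabbits on this regimen have an index above 3 before inoculation that stays flat and hides their response, so those experiments need baselines read first. You are measuring only drug concentrations, which remain usable whatever a rabbit's galactomannan index. Allocate all eighteen as planned, without galactomannan screening, and calculate clearance and exposure as usual.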